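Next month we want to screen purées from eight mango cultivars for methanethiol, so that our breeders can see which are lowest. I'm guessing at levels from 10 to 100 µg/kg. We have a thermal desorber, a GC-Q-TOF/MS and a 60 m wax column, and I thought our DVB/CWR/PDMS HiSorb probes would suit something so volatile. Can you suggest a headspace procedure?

Change the sampler first. Even with carbon in the coating, those steel-cored probes can miss methanethiol spiked into mango at hundreds of µg/kg, so every cultivar might look clean. A thin-film SPME device alongside one glass-jacketed PDMS stir bar gets down to around 5 µg/kg.

Condition both under nitrogen at 230 °C for an hour, or three hours between uses. Hang them over 3 g of purée with internal standard in a sealed 20 mL vial for 150 minutes at 40 °C.

Desorb them in one tube, splitless at 50 mL/min. Hold 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C, and hold five minutes. Trap on Tenax TA at −10 °C, then heat it to 240 °C for five minutes, injecting splitless. Calibrate in purée from 5 to 100 µg/kg.

Outcomes differ between labs, so compare pair and probe in triplicate on your purée, unspiked and with just methanethiol at 10 and 100 µg/kg. Unless the probe recovers it without extra polysulfides, screen with the pair, and confirm recovery before calling any cultivar negative.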